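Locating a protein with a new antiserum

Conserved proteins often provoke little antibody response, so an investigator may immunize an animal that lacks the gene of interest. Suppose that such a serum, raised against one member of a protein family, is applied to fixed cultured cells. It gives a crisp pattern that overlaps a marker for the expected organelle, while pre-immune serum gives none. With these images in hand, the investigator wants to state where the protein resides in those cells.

First establish that the cells contain the protein, and how much of its relatives, or paralogs, they contain. A knockout animal can make antibodies that bind paralogs it still expresses, so self-tolerance is no evidence of specificity. Those antibodies arise through immunization, leaving the pre-immune control blank, and paralogs often occupy the same organelle.

In a simple linear model, the target's share of the signal is T/(T + rP), where T and P are target and paralog abundances and r is relative reactivity toward the paralog. As T nears zero, even weak cross-reactivity can supply the whole image.

1. Immunoblot the exact cells you stained beside a tissue rich in the target, probing for every family member. Expression in another species, tissue or age is no substitute. To compare amounts, include purified standards on each blot, starting with about 2–8 ng beside 25 µg of lysate and adjusting until they bracket the signals.

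2. Identify the bands genetically in a tissue expressing both proteins. The target band should disappear in the target knockout. A band that survives there, weakens in a paralog heterozygote and disappears in that paralog's knockout belongs to the paralog.

3. Stain wild-type, target-null and paralog-null cells identically, substituting verified knockdowns if necessary. Staining that remains without the target comes from something else, and its loss on removing a paralog identifies the source.

4. If the serum cross-reacts, try adsorbing it against purified paralog and repeat the validation. If the target is undetectable, choose cells that express it.

Until these checks pass, report only that the antiserum labels the organelle. Where the target is scarce and a recognized paralog abundant, add that the staining may well represent the paralog.

The evidence that tolerance can fail comes from immunoblots of one family, so its frequency and effect in fixed cells are uncertain. Step 3 tests your own case. A negative blot does not prove complete absence, and a cross-reactive serum remains useful on blots where the bands separate.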